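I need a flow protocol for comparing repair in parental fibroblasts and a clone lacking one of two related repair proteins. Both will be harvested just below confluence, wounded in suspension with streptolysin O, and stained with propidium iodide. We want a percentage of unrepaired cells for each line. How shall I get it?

A percentage forces me to decide what a positive looks like, and using the commonest appearance undercounts the rest. Hearing tests that seek brain responses only at a tone's central frequency miss listeners who, for unsettled reasons, respond only at a neighbouring one.

My familiar positive is a bright cell. With the related protein still present, the clone might instead show a slightly brighter dim peak or an intermediate population. Gating at the valley would score those as repaired and suggest complete redundancy. Since labs' results conflict, I'll check overlays for both patterns.

I'll count everything above the upper edge of each line's no-toxin peak, correcting for background. One mild dose at five minutes could mask the defect, so I'll titrate 50–300 ng/ml, stop repair on ice after one to two minutes, and then stain.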